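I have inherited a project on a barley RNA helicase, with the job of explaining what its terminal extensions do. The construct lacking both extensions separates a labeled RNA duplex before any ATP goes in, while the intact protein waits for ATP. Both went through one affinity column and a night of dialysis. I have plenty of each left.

Ordinarily I would hunt for an RNase, but that presumes dialysis emptied the active site. A trimmed core might hold nucleotide that the intact protein sheds. That is unestablished for this enzyme, so I will check. I will compare their A260/A280 ratios, expecting about 0.6 for clean protein and suspecting nucleotide or RNA near 1. Next I will redialyze until the ratio plateaus, then test equal amounts of original and redialyzed core with and without ATP. Newly acquired ATP dependence would implicate carryover. Only if activity survives depletion will I pursue RNase or passive melting.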